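Can a cleaner background cost me the signal? I've been reading about retinal pigment cells, which are moved into clear buffer so that a fluorescent dye can report their nitric oxide. Red light raises the signal when the buffer contains pyruvate, but does nothing detectable without fuel, possibly because the response depends on respiration.

What I take from this is that tidying up a cell's surroundings can remove something it needs to perform. Now for my own job.

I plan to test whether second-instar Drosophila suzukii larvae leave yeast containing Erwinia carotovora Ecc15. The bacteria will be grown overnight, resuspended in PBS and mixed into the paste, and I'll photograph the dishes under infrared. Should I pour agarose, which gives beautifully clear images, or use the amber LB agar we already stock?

Agarose would be my clear buffer, and the bacteria my unfuelled cells. The match is imperfect, because I'd be watching a second organism react to them, and the yeast looks like ample food. But with D. melanogaster, yeast paste is known to be insufficient: larvae leave this mixture on nutrient agar and stay on agarose. Apparently the stationary-phase bacteria must restart their metabolism to become repellent. I suspect the same for suzukii, in which case agarose could have me calling a sensitive species indifferent.

So I'll use LB, and treat the plate as part of the stimulus. Each 100 µL patch will rest on it for 30 minutes at room temperature before I add 40 larvae. I'll count departures in darkness for at least 2.5 hours, alongside clean yeast and a melanogaster positive control. A few agarose dishes should show whether the base matters for suzukii too.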